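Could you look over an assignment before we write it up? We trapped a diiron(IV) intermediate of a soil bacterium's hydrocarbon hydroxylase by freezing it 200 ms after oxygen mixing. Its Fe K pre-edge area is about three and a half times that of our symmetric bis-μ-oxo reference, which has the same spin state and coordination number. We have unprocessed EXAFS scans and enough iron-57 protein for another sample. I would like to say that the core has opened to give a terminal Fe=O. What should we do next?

The usual argument takes excess area as evidence of a terminal oxo, but uneven bridging bonds also promote 3d–4p mixing. Distorting a closed core can roughly quadruple its calculated area, and matching spin and coordination does not control for that. The evidence for this size is thin and computational, so recalculate it for your site. For now, claim only that at least one iron is strongly noncentrosymmetric.

First, build symmetric closed, distorted closed, and open models inside the protein, varying terminal protonation and hydrogen bonding.

Next, process the EXAFS. Expect Fe–Fe distances near 2.8–3.0 Å for closed cores and 3.2 Å or more for open ones.

Then spend your iron-57 on Mössbauer spectroscopy. Simulate each model with both calculated isomer shifts and the measured quadrupole splitting. One narrow doublet argues against the distorted closed core, whereas two could fit either topology.

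Finally, check calibrated pre-edge calculations for shape, energy, and area, although they cannot replace those two measurements. Write "open core" if a long distance and similar irons accompany your intense peak.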